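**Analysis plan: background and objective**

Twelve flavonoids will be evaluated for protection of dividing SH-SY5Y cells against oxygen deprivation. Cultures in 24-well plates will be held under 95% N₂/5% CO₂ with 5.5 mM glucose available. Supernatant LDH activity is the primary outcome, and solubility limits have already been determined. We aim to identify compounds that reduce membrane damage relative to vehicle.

**Required conditions.** Efficacy will be assessed in deoxygenated medium containing 10% fetal calf serum, without prior starvation. Omitting serum would lower assay background but could erase the injury, probably by reducing the ATP spent on protein synthesis.

**Qualification.** Support for this choice comes from a single line, and findings vary between laboratories, with serum reduction increasing hypoxic death in certain non-neuronal tumour cells. We will therefore first cross serum (0% or 10%) with atmosphere (hypoxia or normoxia) at 24, 48 and 72 hours. Final conditions must produce distinct, submaximal injury above the corresponding normoxic control.

**Calculation.** Percent release will equal 100 × (sample − blank)/(maximum − blank). Blanks will contain identical medium without cells. Every condition will have its own Triton-lysed maximum to account for unequal growth.

**Interpretation.** Runs without injury in hypoxic vehicle wells will be classed as uninformative. Cycloheximide at 5 µg/mL will serve as the protective reference. Active flavonoids will undergo a protein synthesis assay, since slower translation alone could explain their benefit.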